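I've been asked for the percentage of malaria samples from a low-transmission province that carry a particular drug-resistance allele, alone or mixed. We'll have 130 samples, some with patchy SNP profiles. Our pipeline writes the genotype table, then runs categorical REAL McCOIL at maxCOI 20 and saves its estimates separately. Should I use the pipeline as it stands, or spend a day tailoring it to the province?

That ceiling is far above any likely local count, and such slack can let a fitted value stray. With this method, single-clone samples lacking heterozygous calls can be assigned many clones, especially when profiles have gaps. It could well happen in this run.

To hurt me, though, those estimates would have to enter my percentage, as they would if I weighted samples by clone number. I only need to know whether each sample contains the allele. That is recorded before the model runs, and a sample counts once whether it is later assigned one clone or nineteen.

I'll use the pipeline unchanged. From the genotype table, I'll count resistant and mixed calls, divide by the samples called at that locus, and report the percentage with its confidence interval.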